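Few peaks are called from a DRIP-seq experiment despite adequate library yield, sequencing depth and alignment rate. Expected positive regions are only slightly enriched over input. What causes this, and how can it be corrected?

Most likely the hybrids were lost before the immunoprecipitation, or the pulldown itself was weak. Background DNA makes perfectly good libraries, so yield and alignment say little about enrichment.

Hybrids are commonly lost through RNase contamination, heat or rough extraction. RNase A is a particular risk because it degrades hybrids in low salt. Start with fresh, actively growing cells, lyse with SDS and proteinase K at 37°C, phenol-extract gently and spool the DNA. Omit RNase A, vortexing and heat inactivation.

Poor capture usually comes from a weak S9.6 lot or too much DNA. Try a fresh aliquot at about 10 µg per 4 to 5 µg of DNA, overnight at 4°C, with protein A/G beads. High background is the next possibility, caused by incomplete digestion or insufficient washing. Check that fragments are mostly below about 5 kb and give three ten-minute washes. If the prep is rich in RNA, RNase III removes double-stranded RNA that competes for the antibody.

The quickest way to distinguish these is DRIP-qPCR with a synthetic hybrid spiked in just before the IP, with and without RNase H. In human cells, RPL13A and TFPT are useful positives, and SNRPN is a negative. Expect roughly 2 to 15% of input at positives, at least tenfold above negatives and largely abolished by RNase H. Good spike-in recovery with weak endogenous signal means the sample lacks intact hybrids. Poor recovery of both points to the antibody or beads, while high recovery at negatives means background.

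If leftover eluate is well enriched but the library isn't, suspect a sample swap or PCR bias against GC-rich regions, and rebuild with fewer cycles and a GC-tolerant polymerase. Also confirm that your positive genes are expressed in these cells and that you called broad peaks against input, although looser thresholds won't rescue flat tracks.

Resequence only once qPCR passes. If it keeps failing, run a proven cell line alongside yours, then consider an RNase H-based method such as MapR.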